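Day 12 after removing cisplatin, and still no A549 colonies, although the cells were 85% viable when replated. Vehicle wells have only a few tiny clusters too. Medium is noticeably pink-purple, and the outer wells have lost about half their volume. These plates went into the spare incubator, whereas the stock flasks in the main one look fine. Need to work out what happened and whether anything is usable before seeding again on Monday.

The spare incubator is my likeliest culprit: purple medium suggests low CO2, and the evaporation points to poor humidity. With vehicle wells failing too, I can't calculate survival or conclude anything about cisplatin. I'll photograph the plates and write them off.

Before Monday, I'll check the gas supply, refill the water pan, and measure CO2 and temperature independently. A dish of medium in each incubator overnight is the quickest test. If only the spare's turns purple, it's CO2. If both do, I'll replace the medium and check its bicarbonate suits the CO2 setting.

I'll repeat from healthy stocks in the main incubator, using 200 to 500 vehicle cells per six-well plate well, more for cisplatin, and 3 mL medium. If controls aren't forming clusters by day 5, I'll check my counts and serum.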